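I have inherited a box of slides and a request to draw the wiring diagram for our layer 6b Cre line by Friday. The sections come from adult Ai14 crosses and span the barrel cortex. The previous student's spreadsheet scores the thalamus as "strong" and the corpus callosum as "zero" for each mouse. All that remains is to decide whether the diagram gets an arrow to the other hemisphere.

I cannot settle that arrow from these slides. A reporter bright enough for massed thalamic fibers may still miss solitary axons, so "strong" does not validate "zero." Friday's diagram gets a question mark. To resolve it, I will inject AAV2-CAG-Flex-ArchT-GFP unilaterally, beginning with 200 nL and including large injections and several sites. Three to four weeks later, I will make sure the green somata are red and limited to layer 6b on that side. Then I will work through the callosum and the opposite barrel cortex, where branches might appear without any visible crossing.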